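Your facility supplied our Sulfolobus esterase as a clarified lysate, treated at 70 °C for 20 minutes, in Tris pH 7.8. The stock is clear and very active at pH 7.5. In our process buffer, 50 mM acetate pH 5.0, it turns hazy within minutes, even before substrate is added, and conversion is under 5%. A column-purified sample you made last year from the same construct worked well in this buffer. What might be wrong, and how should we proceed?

Most likely, the esterase is precipitating at pH 5, as heat-treated preps can even when clear at neutral pH. Leftover host proteins and nucleic acids may drag it down, or heating may have subtly damaged it.

1. Dilute some stock into process buffer, confirm the pH, and spin after 15 minutes. Assay the supernatant and resuspended pellet at pH 7.5, alongside untreated stock. Activity lost from the supernatant or found in the pellet supports this explanation.
2. If most activity stays soluble, try that cleared supernatant in your process.
3. Otherwise, request column purification from unheated lysate, which avoids both possible causes. Have it eluted near pH 7.5, and acidify only when assembling reactions. Meanwhile, try adding 200 mM NaCl or running at pH 5.5 to 6, if your process allows.

Before committing the new batch, hold an aliquot under process conditions for a full run, spin, and check that the activity stays soluble. If any of last year's sample remains, run it alongside at matched pH 7.5 activity to check the buffer.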